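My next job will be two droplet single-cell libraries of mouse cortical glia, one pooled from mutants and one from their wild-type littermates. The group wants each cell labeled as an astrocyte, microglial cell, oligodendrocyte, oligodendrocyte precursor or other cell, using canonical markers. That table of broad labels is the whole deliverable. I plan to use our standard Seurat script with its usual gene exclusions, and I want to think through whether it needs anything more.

In droplet data from mouse glia, Cmss1 and Cdk8 can sit higher in one library across cell types, and the standard exclusion lists catch neither. That matters when I subcluster within a type, where the differences of interest are small enough for a library-wide shift to distort the groups. With one pool per genotype, it can also pass for an effect of the mutation. For that kind of job I would take both out of the variable features, keep their counts, and want replicate libraries before attributing either to genotype.

Here, though, I am only handing over broad labels. Major cell types differ in whole programs of genes, and I will name them from markers that include neither Cmss1 nor Cdk8. Even if the astrocytes fell into two clusters by library, both clusters would still be labeled astrocytes. So my steps are the ordinary ones.

1. I will filter poor cells and likely doublets in each library, since mixed profiles would confuse the labels.
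2. I will normalize, select variable features and apply our existing mitochondrial, ribosomal, sex and dissociation exclusions.
3. I will run PCA, build the neighbor graph and cluster at low resolution.
4. I will plot Aqp4 and Aldh1l1 for astrocytes, P2ry12 and Cx3cr1 for microglia, Plp1 and Mog for oligodendrocytes, and Pdgfra and Cspg4 for precursors.
5. I will name each cluster where its markers agree, give clusters of the same type the same label, and put the remainder under "other."
6. I will export each barcode with its library and label.

Neither gene enters that table or the evidence for any label in it. I will run the standard script as it stands.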